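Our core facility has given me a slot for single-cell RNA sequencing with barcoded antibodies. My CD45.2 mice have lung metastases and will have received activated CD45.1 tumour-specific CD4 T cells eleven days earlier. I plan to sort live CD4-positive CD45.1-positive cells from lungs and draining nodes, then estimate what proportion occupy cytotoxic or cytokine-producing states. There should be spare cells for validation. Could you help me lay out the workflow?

The decisive change is to sort on CD45.1 without requiring CD4. A large CD4-negative donor population can appear in tumour-bearing lung within a week. Its members tend to express more granzymes and kill more effectively, yet fewer make IFN-γ and TNF-α together. Your proposed sort would yield a smaller, less cytotoxic and more polyfunctional-looking population, and no computation can recover cells you never sequenced.

1. Document the purity and CD4 profile of the injected cells, and use no CD4 enrichment at harvest.
2. Set the donor boundary with tumour-bearing mice that had no transfer. Collect all live, single CD45.1-positive cells, and obtain absolute counts from an unsorted aliquot.
3. Include a barcoded CD4 antibody and assign subsets from protein in unstimulated cells. Transcripts often go undetected, and restimulation can lower surface CD4.
4. Report each state across all donors, then within each subset, separately for lung and node. If you load the subsets separately, restore their true weights. With negative fraction f, overall frequency is (1 − f) × the frequency in positive cells + f × the frequency in negative cells.
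5. Use spare cells to confirm that negative donors have TCRβ and lack CD8, B-cell, NK, myeloid and erythroid markers. Look for internalised CD4 after permeabilisation, and measure granzymes and peptide-induced cytokines in both subsets.
6. Validate killing by giving each sorted subset equal numbers of distinctly labelled MHC-II-positive targets loaded with cognate or irrelevant peptide. Begin at ten effectors per target for 16 hours. Divide the surviving cognate-to-irrelevant ratio by that in effector-free wells, subtract the result from one and multiply by 100.

The evidence comes from few mice and one receptor, so measure f in a pilot before your slot. Also avoid reading a trajectory plot as proof of conversion. Pre-existing negative cells might have expanded, and addressing that requires stringently sorted input.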